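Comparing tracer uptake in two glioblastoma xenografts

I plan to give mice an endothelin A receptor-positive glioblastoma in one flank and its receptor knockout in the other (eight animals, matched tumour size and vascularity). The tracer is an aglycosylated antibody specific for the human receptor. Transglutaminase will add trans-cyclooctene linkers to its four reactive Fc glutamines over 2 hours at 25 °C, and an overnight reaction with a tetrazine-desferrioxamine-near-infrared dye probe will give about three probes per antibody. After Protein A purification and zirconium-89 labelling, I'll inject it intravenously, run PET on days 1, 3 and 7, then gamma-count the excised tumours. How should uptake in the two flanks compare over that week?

Let's follow the antibody through. Transglutaminase works under mild conditions on Fc glutamines, far from the binding sites, and the tetrazine reacts selectively with those linkers. Protein A still binds aglycosylated Fc. Its acid elution could aggregate this less stable antibody, but brief exposure and prompt neutralisation should leave most intact. Stray iron could occupy some desferrioxamine, and radiolysis could bleach dye, but neither favours one flank.

Could three bulky probes spoil binding or make the antibody sticky? To erase the difference, they would have to destroy most binding or raise background enough to swamp it. With a few kilodaltons added to the Fc of a 150-kilodalton protein, that is unlikely. We might see faster liver clearance, which reduces delivery to both tumours.

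Both flanks also share the same blood supply, and the antibody ignores mouse receptor on their vessels, so the knockout gives us a fair measure of passive accumulation.

We should therefore see higher uptake in the receptor-positive tumour. The gap should be modest on day 1, when circulating antibody contributes heavily, clear by day 3, and probably greatest as a ratio on day 7, as unbound antibody clears and bound or internalised zirconium stays. Knockout uptake will be lower but measurable, and gamma counts per gram should confirm the ranking.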